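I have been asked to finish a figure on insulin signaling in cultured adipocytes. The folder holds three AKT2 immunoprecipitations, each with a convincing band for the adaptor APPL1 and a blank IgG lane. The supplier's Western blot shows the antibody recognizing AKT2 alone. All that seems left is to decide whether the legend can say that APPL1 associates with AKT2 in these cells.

A rushed legend could credit AKT2 with a partner that AKT1 brought down. The supplier tested denatured protein, whereas my beads meet folded protein and might catch either paralog. I will blot input, IgG and IP for APPL1, AKT2 and its relatives AKT1 and AKT3, even if they seem absent from the input. Then I will repeat everything in AKT2-knockout lysate. If a relative and APPL1 still come down above IgG, I must call the isoform unresolved. If they leave the pulldown but stay in the input, APPL1 recovery depends on AKT2.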